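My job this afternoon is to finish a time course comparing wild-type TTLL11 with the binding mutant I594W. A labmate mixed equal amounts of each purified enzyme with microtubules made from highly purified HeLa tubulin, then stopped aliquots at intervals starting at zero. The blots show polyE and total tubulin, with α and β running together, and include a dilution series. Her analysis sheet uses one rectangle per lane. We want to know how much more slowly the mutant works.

I should keep her single rectangle and quantify the whole tubulin band. The case that calls for separate boxes is a lysate of TTLL11-transfected HEK293T cells, where polyE also picks up an unknown substrate between α and β. I594W still modifies that protein, which exaggerates its apparent activity on tubulin. Our tubes held only purified enzyme and purified microtubules as their proteins, so that source of signal is absent. Chains on either subunit count towards our question.

I will check the intensities against the dilution series, subtract local background and divide polyE by total tubulin in each lane. Subtracting each reaction's time-zero ratio will account for any glutamylation already on the starting material. Then I will plot the corrected ratios against time and fit the early, linear portion for each enzyme.

The I594W slope divided by the wild-type slope gives the relative rate of polyE signal formation. If the mutant barely rises above baseline, I will report an upper limit. The blots we already have are suitable for this analysis.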